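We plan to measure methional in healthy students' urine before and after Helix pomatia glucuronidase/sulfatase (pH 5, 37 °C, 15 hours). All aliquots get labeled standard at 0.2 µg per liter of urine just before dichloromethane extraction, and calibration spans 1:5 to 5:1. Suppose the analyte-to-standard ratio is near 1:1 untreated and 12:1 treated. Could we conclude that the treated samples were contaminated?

You'd be judging a result against what a treatment ought to produce. In a complex sample, that expectation can be far too low, since the known reaction needn't be the only source of a compound.

Methional has no obvious conjugation site, so a rise looks like a fault, and you might discard a real effect. But about elevenfold is normal under your conditions, and dimethyl trisulfide rises about sixteenfold. Their precursors are unknown. Your result wouldn't establish contamination, and being off the curve, it wouldn't give a dependable concentration either.

Test for contamination by incubating enzyme in buffered water, and include urine incubated without enzyme. Then size the spike by measured release instead of structure: about 22 ng per 10 mL of treated urine, added after incubation and adjusted toward 1:1. Report a confirmed increase as methional released or formed by treatment.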